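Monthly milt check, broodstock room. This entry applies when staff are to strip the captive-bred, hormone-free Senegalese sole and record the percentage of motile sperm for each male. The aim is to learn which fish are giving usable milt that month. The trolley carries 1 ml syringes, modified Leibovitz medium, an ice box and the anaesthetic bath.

1. Fill each syringe with 200 µl of medium before stripping. Sole milt collected dry and diluted minutes later is less motile and keeps less well.
2. Draw 50 µl of milt from the anaesthetized male directly into that medium, urine included. This dilutes it 1:4 with no wait.
3. Rest the syringe over ice, since diluted milt needs to stay cold.
4. Activate 1 µl with 19 µl of seawater and score it, aiming for within 30 minutes of stripping, because motility declines even in the cold.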